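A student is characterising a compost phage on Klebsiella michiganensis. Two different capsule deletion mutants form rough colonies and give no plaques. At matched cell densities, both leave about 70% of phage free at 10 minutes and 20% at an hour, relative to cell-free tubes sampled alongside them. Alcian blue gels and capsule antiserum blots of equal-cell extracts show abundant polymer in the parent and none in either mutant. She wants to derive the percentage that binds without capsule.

The usual calculation treats all mutant binding as capsule-independent, which can mislead when rough cells, even ΔwcaJ, retain large polysaccharide. Evidence for that complication is mixed, so check each strain's extracts. Here, both mutants lack detectable polymer and agree early and late, so the ordinary reading applies.

Without replication, the control titre C divides into free phage F and bound phage B. Thus B = C − F, and percent adsorbed is 100 × (1 − F/C). She can report 30% capsule-independent adsorption at 10 minutes and 80% at an hour, then test other receptors.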